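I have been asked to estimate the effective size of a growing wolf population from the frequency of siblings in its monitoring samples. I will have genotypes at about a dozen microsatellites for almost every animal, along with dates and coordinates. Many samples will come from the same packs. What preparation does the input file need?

I should remove close kin only within about one home range, starting at 10 to 15 km between samples. Some removal is needed because oversampled families bias effective size downward. A wider sweep feels more thorough, but in densely sampled wolves, going from 10 to 25 km lowers the sibship estimate by roughly 40%.

So I'll form five-year cohorts and set a first-degree relatedness cutoff from simulated families, starting at 0.45. I'll drop one member of each qualifying pair within 10 km, then run COLONY with full likelihood and monogamy.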